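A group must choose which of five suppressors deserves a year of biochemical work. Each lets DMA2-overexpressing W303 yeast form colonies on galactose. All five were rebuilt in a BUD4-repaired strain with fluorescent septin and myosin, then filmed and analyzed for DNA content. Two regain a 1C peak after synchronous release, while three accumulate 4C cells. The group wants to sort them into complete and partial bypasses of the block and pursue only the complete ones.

The sorting rule follows from what produces each signal.

Septin fluorescence leaves the middle of the neck when the collar splits or simply disappears, so both count as clearance. Myosin constriction normally follows. A 1C peak returns only after septation and separation also succeed, and otherwise replication yields 4C. A colony needs only enough divisions over several days. Clearance, constriction and growth can therefore all coexist with failed timely division.

Each signal also comes from a whole genotype. Repairing BUD4 restores a septin stabilizer that is truncated in W303, and this can change the verdict. Hyperactive Tem1 clears septins and supports growth with either allele, yet brings back 1C only with the truncation. The mechanism is unknown, and Cdc14 tethered to spindle pole bodies restores division despite repair, so no uniform correction is possible.

It follows that each candidate needs both alleles. Build control, defect, suppressor and combined strains with repaired and native BUD4. Repeat cytometry, spotting and imaging, verify the unsuppressed block in each background, and tabulate the four outcomes by allele. Only then choose, because the three apparently partial suppressors might rescue completely with the truncation.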